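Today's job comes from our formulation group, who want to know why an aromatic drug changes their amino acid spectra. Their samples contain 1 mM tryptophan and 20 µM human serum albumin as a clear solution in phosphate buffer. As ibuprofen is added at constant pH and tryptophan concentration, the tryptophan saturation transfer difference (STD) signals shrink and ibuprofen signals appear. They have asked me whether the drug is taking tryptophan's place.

These signals arise when a molecule picks up saturation from something large and carries it back into solution. If tryptophan were forming gel fibres, a drop would be ambiguous, because an additive could join them and change their amount and exchange rate. Here, though, the large partner is dissolved albumin, with a fixed set of sites, so the normal competition reading applies. I will calculate STD = (I₀ − Isat)/I₀ from the reference and saturated intensities, plot it against ibuprofen concentration, and report a reproducible decline as displacement of tryptophan.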